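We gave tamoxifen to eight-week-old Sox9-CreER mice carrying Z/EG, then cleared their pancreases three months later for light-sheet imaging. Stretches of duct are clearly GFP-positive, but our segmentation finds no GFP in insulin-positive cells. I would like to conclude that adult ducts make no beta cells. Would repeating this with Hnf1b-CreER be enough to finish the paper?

Change the reporter too, because drivers sharing one inherit its gaps. CAG-CAT-EGFP can miss postnatal olfactory neurons beside labelled neighbours under P0-Cre or Wnt1-Cre, yet P0-Cre with ROSA26-lacZ reveals some.

Repeat your pulse with ROSA26-YFP. For each reporter, confirm efficient duct recombination just after adult induction, and use germline Cre to check that nearly all beta cells express it at your harvest age after clearing. Trust the negative only if both hold. Experience varies between laboratories and may not extend to pancreas, so let those controls decide.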